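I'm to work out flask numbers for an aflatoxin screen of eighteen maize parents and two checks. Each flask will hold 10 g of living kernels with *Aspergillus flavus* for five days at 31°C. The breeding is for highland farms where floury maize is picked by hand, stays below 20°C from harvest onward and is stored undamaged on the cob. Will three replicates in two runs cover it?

The obvious worry is that wounds can erase resistance, but this grain is stored undamaged, so intact kernels are appropriate.

What makes me pause is judging every entry under one condition, which can favour whichever it happens to suit. A DMSO-rich solvent does that to photocatalysts, suiting iridium complexes while hastening deazaflavin's breakdown. In maize, a line that resists at 31°C can be as contaminated as a susceptible one at 35°C, so parents for hot regions need a second screen. That could double my count.

But the grain has to get hot for that loss to matter, and ours stays below 20°C. The customary 31°C will serve to separate the entries. Twenty entries, three replicates and two runs make 120 flasks, so I'll book one incubator for two batches of sixty.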